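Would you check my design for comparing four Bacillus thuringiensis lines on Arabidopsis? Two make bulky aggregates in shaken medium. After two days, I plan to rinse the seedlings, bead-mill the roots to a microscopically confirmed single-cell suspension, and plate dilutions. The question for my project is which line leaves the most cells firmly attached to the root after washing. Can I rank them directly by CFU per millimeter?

Give every seedling exactly the same rinse, because that treatment defines what counts as firmly attached. Fix the volume of fresh medium, the duration and the gentle motion, and lift each root in the same way.

With aggregating B. thuringiensis, most of a thick biofilm can shear away during washing and transfer. That matters when someone wants the total population present before handling, since rinsed counts will probably put such lines too low. You are asking about the cells that stay on. Whether a line scores poorly because it built little biofilm or because much of it washed away, it has left fewer firmly attached cells. Adding the rinse fluid's count would mix in the very cells that you mean to exclude.

Your single-cell check already covers the other concern, which is that clumps and chains lower colony counts. Measure the root lengths, mill and plate your replicates, and discard the rinse. Rank the four lines directly by CFU per millimeter, and report the result as firm attachment under your stated rinse.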